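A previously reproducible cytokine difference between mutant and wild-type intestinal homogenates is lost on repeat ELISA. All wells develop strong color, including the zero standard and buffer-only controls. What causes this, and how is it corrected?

Color in the zero and buffer-only wells means assay background is masking the difference, so this plate says nothing about the biology.

The likeliest cause is leftover HRP conjugate from inadequate washing. Wash five times with at least 300 µL of fresh PBS containing 0.05% Tween 20, soak for 30 seconds each time, and tap dry. Next is excess conjugate or detection antibody, so recheck dilutions against the current lot's instructions. Contaminated TMB is third. It should be colorless and poured into a new reservoir, never one that held HRP. Finally, blocking may have failed or the diluent may contain stray standard. Remake both solutions and block for at least an hour, typically with 1% BSA.

To separate these, run a few wells without samples. TMB that turns blue in an unused well is contaminated. Color in blocked wells given only conjugate and TMB implicates washing, blocking or conjugate concentration. Color that appears only when detection antibody is included implicates that antibody or contaminated diluent, which you can distinguish by comparing old and fresh diluent. If fresh reagents still fail, replace the kit.

Before thawing more homogenate, confirm a good standard curve with blanks below roughly 0.1 to 0.2 OD. Then rerun both genotypes together, normalized to total protein. Subtracting the blank cannot rescue saturated wells.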